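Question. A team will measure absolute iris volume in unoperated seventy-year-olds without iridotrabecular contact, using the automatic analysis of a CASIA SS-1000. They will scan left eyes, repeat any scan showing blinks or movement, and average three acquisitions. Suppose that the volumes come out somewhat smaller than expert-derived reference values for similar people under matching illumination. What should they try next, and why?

Model answer. Motion artefact is the obvious suspect, but affected scans will already have been replaced.

What remains unchecked is the step in which an algorithm draws a line around a partly indistinct object. Dim or blended margins tend to get left outside that line, and they get left outside on every repeat. In a ring-shaped object, losses at the outer rim cost most, because they extend around the longest circumference.

The iris is such a ring. Its root is probably obscured by pigment, and its inner edge is hard to distinguish from the lens. The team could therefore mistake a drawing error for thin irises in their population, and further acquisitions would only reinforce the belief.

They should inspect the outlines, since automatic segmentation of clear scans commonly omits 3-3.5 µL, about 7-10% of the iris. Normal-looking chamber volumes are no reassurance, as those run only about 1% high. On all radial slices, they should extend the root to the ciliary body junction and restore the pupil margin and posterior pigment epithelium. After a second reader has checked the work, they should recompute the volumes and only then repeat the comparison.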